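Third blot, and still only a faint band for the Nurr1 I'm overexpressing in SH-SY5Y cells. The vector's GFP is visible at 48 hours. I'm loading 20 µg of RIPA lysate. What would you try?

My first bet is that Nurr1 is being lost in the pellet, since RIPA without sonication can leave chromatin-bound proteins behind. Lyse a well directly in hot SDS sample buffer, sonicate, and run it beside equal cell equivalents of RIPA supernatant and pellet. If the pellet has the signal, switch to SDS lysis.

Also count the green cells, because SH-SY5Y often transfect poorly. Below about 20%, try nucleofection, lentivirus or sorting.

Include transfected HEK293T and empty vector lysates on that blot, looking near 66 to 70 kDa. A weak HEK293T band points to the antibody or construct, so try another antibody and verify the insert and Kozak sequence. If only SH-SY5Y stays faint despite good delivery, test turnover with 10 µM MG132 for four hours.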